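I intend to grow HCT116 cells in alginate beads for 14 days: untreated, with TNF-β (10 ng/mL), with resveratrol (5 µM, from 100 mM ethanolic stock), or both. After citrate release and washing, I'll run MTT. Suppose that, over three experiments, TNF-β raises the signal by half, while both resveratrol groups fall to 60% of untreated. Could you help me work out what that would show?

MTT is reduced to coloured formazan by metabolically active cells. Once citrate has dissolved the alginate and washing has removed the treatment medium, the signal reflects the viable population that has built up over 14 days, through both its size and its activity.

Only the resveratrol groups receive ethanol, so it is worth working out how much. Going from 100 mM to 5 µM is a 20,000-fold dilution, leaving 0.005% ethanol, or roughly 1 mM. That is twenty times below the 0.1% routinely tolerated as a vehicle, and it won't accumulate with medium changes. It cannot plausibly explain a 40% fall.

Your result would show that TNF-β increases the viable cell signal of HCT116 cultures in alginate by half, while resveratrol lowers it by 40% and abolishes the response to TNF-β. Had the cytokine kept its proportional effect, the combination would read about 90% of untreated (1.5 × 60%). A reading of 60% supports resveratrol suppressing both basal growth and the extra growth driven by TNF-β.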